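A detector cannot tell which substance produced its signal, so bystanders get recorded under the target's name.

Chemists follow the breakdown of S-nitrosoglutathione, a nitric oxide donor, by its falling ultraviolet absorbance. With a thiol and enough selenite, it can vanish in minutes, but secondary products then absorb at the same wavelength. A late reading suggests that donor remains.

In flow cytometry, the inhibitor trans-Ned 19 is known to glow under ultraviolet light. Switching that laser off seems sufficient, yet the drug can still brighten the green reporter channel, making negative cells count as positive.

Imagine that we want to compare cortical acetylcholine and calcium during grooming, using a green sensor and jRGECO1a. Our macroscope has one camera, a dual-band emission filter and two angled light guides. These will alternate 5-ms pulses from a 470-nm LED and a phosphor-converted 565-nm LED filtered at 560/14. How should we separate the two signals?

Find the bystander. In red frames it is the green sensor, whose emission has an open route to the camera. As with the reaction products, its signal would be assigned to something else. As with the drug, switching off its obvious light source guarantees nothing. We could end up partly correlating the green sensor with itself and calling that physiology.

It happens that this 565-nm LED also produces violet light, near 425 nm, which can leak through its bandpass and excite the sensor. Choosing an earlier reading or a new threshold won't help here, so we block the light. Install a 450-nm longpass on that LED. Test a green-only specimen with and without it, where a fall exceeding transmission loss exposes the leak. Keep it installed for every red frame that you interpret or use to correct the green channel.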